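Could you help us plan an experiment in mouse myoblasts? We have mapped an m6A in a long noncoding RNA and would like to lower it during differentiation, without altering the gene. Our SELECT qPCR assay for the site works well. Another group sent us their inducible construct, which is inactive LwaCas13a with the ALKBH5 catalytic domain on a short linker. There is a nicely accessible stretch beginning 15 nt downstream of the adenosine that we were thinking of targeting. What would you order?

The usual choice is a guide next to the site, keeping the base single-stranded for ALKBH5, but with your construct that may remove no methylation at all. Its reach seems so short that a guide 3 nt off can fail, while one covering the adenosine works. Distances that suit other Cas13 editors do not transfer.

I would take the 14 nucleotides upstream of your m6A, the adenosine itself and the 13 downstream. Confirm that this 28-nt window is unique in the mouse transcriptome, and use its reverse complement as your spacer. Order two more with the window shifted but still spanning the base. The evidence is sparse and comes from human cells, so test your downstream guide too, expecting it to be negative.

Induce for about 24 hours, then calculate SELECT product as 2^(−ΔΔCt), relative to an unmethylated position in the same RNA and to uninduced myoblasts. Keep the guide giving the most product, and expect partial demethylation. Include a non-targeting guide and the inactive H204A fusion to separate catalysis from binding.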